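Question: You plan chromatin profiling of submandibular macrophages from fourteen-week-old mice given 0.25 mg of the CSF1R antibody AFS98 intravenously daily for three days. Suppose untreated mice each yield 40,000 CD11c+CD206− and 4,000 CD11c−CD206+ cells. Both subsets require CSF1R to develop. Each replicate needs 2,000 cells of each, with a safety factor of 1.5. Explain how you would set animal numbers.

Model answer: The information given concerns what the cells need to arise, whereas the experiment briefly deprives cells that already exist. Populations alike in the first respect can differ in the second. Their order of abundance can then reverse, which a total count would not reveal.

Here either subset could limit the sort. Assuming equal losses would waste animals if CD206+ cells survived, and assuming their survival would leave too few for profiling if they were lost.

Brief AFS98 markedly depletes CD11c+ cells. CD206+ cells can be relatively spared on this schedule, but findings are mixed across labs and regimens, and the cause is untested. I would therefore calculate each subset separately, as required cells × safety factor ÷ treated yield, round up, and take the larger answer.

A cautious planning retention of 0.05 gives 2,000 CD11c+ and 200 CD206+ cells per mouse. Collecting 3,000 of each then takes fifteen mice, with CD206+ cells limiting. If their retention were 0.75, they would yield 3,000, and two mice would suffice, with CD11c+ cells limiting.

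I would budget for fifteen per replicate, and pilot the regimen in a few treated and isotype mice. Absolute counts per gland, checked against sections stained for IBA1 and CD206, would replace both assumed retentions before I placed the final order.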